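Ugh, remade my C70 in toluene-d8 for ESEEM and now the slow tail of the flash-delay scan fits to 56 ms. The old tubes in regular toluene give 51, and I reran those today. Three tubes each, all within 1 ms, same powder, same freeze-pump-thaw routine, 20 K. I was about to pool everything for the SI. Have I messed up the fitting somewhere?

Your fitting is probably fine, but don't pool the two sets. A 5 ms gap with three tubes each agreeing within 1 ms looks real, and rerunning the old tubes today makes instrument drift unlikely.

My best bet is a solvent isotope effect, which can occur even though C70 has no hydrogens. Deuteration lowers the solvent's vibrational frequencies, which may make it less effective at taking up the triplet's energy, so a modestly longer lifetime is the expected direction. Decay rates add, and yours differ by just under 2 s⁻¹ out of about 20, a plausible size for a weak loss to the solvent. At 20 K the tail can also depend on spin-lattice relaxation between sublevels with different decay rates, and that may change with the matrix too. Your data don't yet separate those mechanisms, but the SI doesn't need them to.

I'd make three quick checks before writing it up:

1. Fit all six traces with the same model, time window and baseline treatment, then move the start of the window later. The gap should survive, with flat residuals.
2. Confirm that the scans reach about 250 to 300 ms and that the flashes are at least that far apart. A short scan lets the baseline trade off against the lifetime, and faster flashing carries triplets into the next shot.
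3. Normalise the tails at the same delay and overlay them on a log scale. Different slopes show the effect without any fitting.

Then report the two means separately, each with its standard deviation and n = 3. You could write, "The slow component of the triplet echo decay at 20 K had a time constant of 51 ms in toluene and 56 ms in toluene-d8, consistent with a small solvent isotope effect."

If you want to claim the effect outright, make one fresh tube in regular toluene, since tube age also differs between the sets. Freeze it the same way, as glass quality could contribute too. A result of 51 ms would rule out ageing or a slow air leak.

For the ESEEM itself, carry on with the d8 samples and use their 56 ms value to set the repetition rate, which means about 3 Hz or slower.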